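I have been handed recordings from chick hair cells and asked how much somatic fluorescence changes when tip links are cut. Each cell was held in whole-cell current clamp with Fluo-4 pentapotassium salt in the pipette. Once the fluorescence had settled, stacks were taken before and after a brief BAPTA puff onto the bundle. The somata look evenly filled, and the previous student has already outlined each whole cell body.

Can I keep those outlines? With Fluo-4 AM I would measure only the lower half, because the ester appears to enter apical organelles and leave trapped dye that stays bright after transduction stops. These cells received the salt through a pipette, however. It does not readily cross organelle membranes, and the even filling agrees with that. I have no reason to discard the upper soma. I will use the whole-body outlines, subtract background, and divide each cell's mean intensity after the puff by its mean beforehand.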